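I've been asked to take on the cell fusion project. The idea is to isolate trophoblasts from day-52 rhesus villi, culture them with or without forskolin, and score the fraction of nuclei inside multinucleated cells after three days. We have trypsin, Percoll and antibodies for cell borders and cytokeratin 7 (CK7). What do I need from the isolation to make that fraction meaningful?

Every attached nucleus goes into my denominator, so I need a consistent starting population. My instinct is to take the first few digests and leave before fibroblasts come out. Yet for villi like these, cells with vimentin alone amount to about one in a hundred after Percoll and a day's culture, early or late.

What changes is the share with both vimentin and CK7: around half from digests 1–3, a few percent from 4–8. They could be trophoblasts, but I can't assume they fuse like the rest. Taking the late pool moves me from roughly 40% to above 90% CK7-only cells. I'd see none of this with our current antibodies, so I must order anti-vimentin.

I need to allow 200 minutes at 37 °C, plus handling. That covers ten minutes resting in 0.1% trypsin, ten resting in 0.2%, and six half-hours shaking in 0.2%, with cells collected between incubations. Then come serum, filtration, the gradient and collagen plates.

I'll check both markers at 24 hours and start the forskolin on cells from digests 4–8.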